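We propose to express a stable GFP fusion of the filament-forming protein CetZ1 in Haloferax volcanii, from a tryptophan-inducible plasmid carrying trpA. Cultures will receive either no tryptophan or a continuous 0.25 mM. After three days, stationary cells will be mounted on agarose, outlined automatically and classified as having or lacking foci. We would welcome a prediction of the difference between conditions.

**Review**

The design pairs an unverified off state with an all-or-none score. Suppressing an activity seldom removes it, and what survives can register clearly under favourable conditions. For example, a plant hormone receptor engineered for a synthetic compound still reacts a little to plentiful natural hormone, probably because some binding remains.

Here the surviving activity is promoter leak in stationary phase. A stable protein would accumulate, and polymerization could concentrate it into visible spots. The difference may therefore be near zero, wrongly suggesting that the cultures contain similar amounts.

With tagged FtsZ1, foci are indeed about equally frequent. Yet the uninduced ones are small, multiple and some ten times fainter, and disappear within about 12 hours of renewed growth. Even mild continuous induction gives single, bright, persistent foci that are probably aggregates. CetZ1 may differ, since not every fusion forms frequent foci.

Please settle this by adding plasmid-free cells and measuring spot number, size and intensity under common settings without saturation. Show a labelled panel rescaled to about a tenth of the induced maximum. Follow regrowth at 0, 6, 12 and 18 hours, and shorten or lower induction if bright foci persist.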